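Size-exclusion chromatography is meant to tell me how many subunits a protein has. Yet I read that a compact or dissociating assembly of six can emerge where four are expected, apparently confirming a crystal structure. Position reflects shape as well as mass.

Gel selections for self-cleaving DNA stumble similarly. Salt lets intact guanine-rich strands fold and run alongside the shorter cleavage product, so that inactive molecules are collected as catalysts. In both cases, a position is mistaken for an identity.

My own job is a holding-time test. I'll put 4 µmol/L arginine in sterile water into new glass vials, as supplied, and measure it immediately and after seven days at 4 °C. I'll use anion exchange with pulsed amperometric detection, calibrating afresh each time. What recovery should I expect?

I too am naming a peak by position, and arginine elutes almost unretained, where other substances can join it. Like the folded DNA, they would swell the expected signal.

My instinct was to predict adsorptive loss. But unwashed glass is known to give a peak there, roughly 0.6 µmol/L of apparent arginine initially and 2.5 after a cold week. I should therefore expect something like 140 to 150% recovery, although my vials may differ.

I'll store water in identical vials and inject it on both days, since any peak there can't be my arginine. I'll also run the whole test in polypropylene, where that rise should be absent, and use polypropylene for real samples.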